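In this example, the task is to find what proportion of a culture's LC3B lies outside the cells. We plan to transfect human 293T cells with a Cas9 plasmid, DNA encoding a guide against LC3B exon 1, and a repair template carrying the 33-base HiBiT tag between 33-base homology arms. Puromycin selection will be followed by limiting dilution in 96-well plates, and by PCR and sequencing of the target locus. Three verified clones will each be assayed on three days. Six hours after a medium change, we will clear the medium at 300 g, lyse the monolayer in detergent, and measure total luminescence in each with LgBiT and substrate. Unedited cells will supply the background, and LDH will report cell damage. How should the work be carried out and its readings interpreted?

Carry out the work as planned, and calculate the extracellular proportion as medium signal divided by the sum of medium and lysate signals, after subtracting the matching unedited-cell backgrounds and scaling each aliquot to its full sample volume. For example, corrected totals of 5,000 in medium and 95,000 in lysate would mean that 5% of the tagged LC3B is outside the cells at six hours.

Read both fractions in the same final mixture of medium and detergent, since serum and phenol red affect light output and detergent exposes LC3B inside vesicles. Use dilutions to stay within the linear range. Average the three days for each clone, then report the three clone values and their spread.

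Could HiBiT inserted into another gene be counted as LC3B? A stray copy would have to land in an expressed coding sequence, in the right orientation and frame, and yield enough protein to rival LC3B. That is rare with homology arms directed at LC3B, and the same accident in three independent clones is remote. Agreement among the verified clones is sufficient to treat the signal as LC3B.

Calculate percentage LDH release in the same way, subtracting a fresh-medium blank. An LC3B proportion similar to that of LDH is consistent with leakage from damaged cells, whereas a clearly larger one supports release from intact cells. Because 300 g removes cells but leaves vesicles, the figure includes both free and vesicle-associated LC3B.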